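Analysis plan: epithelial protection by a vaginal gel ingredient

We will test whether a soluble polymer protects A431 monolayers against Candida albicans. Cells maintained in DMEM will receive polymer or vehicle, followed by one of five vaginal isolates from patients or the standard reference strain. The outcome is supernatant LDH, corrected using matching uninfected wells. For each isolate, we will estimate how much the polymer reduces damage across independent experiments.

Ordinarily we would infect in serum-free DMEM, but most vaginal isolates filament poorly there, potentially leaving no damage to prevent even when the reference works. We will therefore infect in serum-free, phenol red-free RPMI-1640, at one yeast per 100 epithelial cells for 24 hours. Support for these conditions is limited, so a pilot must first show hyphae and reproducible damage from our isolates with vehicle alone. Only then will we calculate protection as 100 × (1 − corrected LDH with polymer/corrected LDH with vehicle).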